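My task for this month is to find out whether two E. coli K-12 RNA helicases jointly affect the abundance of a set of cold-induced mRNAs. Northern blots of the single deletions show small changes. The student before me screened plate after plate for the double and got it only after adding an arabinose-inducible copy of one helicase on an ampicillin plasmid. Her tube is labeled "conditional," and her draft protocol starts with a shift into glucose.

I should get rid of the plasmid first, if the cells allow it. "Conditional" is a guess based on failed screens, which skewed recombination could equally explain. Even in glucose, some helicase may be made, leaving me with blots that understate the double's defect.

After freezing her strain, I will carry four lines in plain LB for several days at 1:1,000 per day, alongside wild type with the same plasmid. Replica plating each passage will identify the first ampicillin-sensitive colonies. I will check them by PCR at both loci, on the backbone and within the supplied gene.

Four agreeing lines could still share an old mutation, so the ancestor, her strain and my clones all go for genome sequencing. If a third gene is damaged, I will put it back and verify expression. Slower growth would point to suppression. I will also knock it out alone and blot that strain.

The final blots and growth curves will use plasmid-free strains without ampicillin or arabinose. Support for this plan is slim, so glucose depletion, with a western blot, remains my reserve if only the control cures or my clones are very sick or suppressor-dependent.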